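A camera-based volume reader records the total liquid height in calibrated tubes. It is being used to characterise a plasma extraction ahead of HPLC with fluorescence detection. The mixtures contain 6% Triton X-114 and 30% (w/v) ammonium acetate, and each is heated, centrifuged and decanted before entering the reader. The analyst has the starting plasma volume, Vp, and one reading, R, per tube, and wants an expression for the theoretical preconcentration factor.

This much salt can leave surfactant between two aqueous layers, so Vtotal = Vupper + Vs + Vlower.

Decanting subtracts only Vupper, giving R = Vs + Vlower.

The desired factor is therefore Vp/Vs = (Vp/R)(1 + Vlower/Vs). Equal lower and surfactant volumes would make Vp/R twofold too small.

To make R equal Vs, eliminate Vlower. After decanting, lower a microsyringe to the tube floor and slowly aspirate the underlying aqueous layer. Then take the reading, and dilute afterwards. Layer order depends on conditions, so first confirm it in an undisturbed tube.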